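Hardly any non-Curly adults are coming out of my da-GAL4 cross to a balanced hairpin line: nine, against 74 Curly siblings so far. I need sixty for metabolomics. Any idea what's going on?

Most likely, ubiquitous knockdown is killing them during development. With a homozygous driver you'd expect equal classes, so only about 12% are surviving. I'd consider these explanations in order:

1. The gene is essential. Look for dead pupae, and invert vials before eclosion to catch weak adults otherwise lost in the food. Then weaken GAL4 by rearing at 18°C. If that fails, add tub-GAL80ts, rear at 18°C and shift adults to 29°C for five to seven days.
2. The knockdown flies are delayed. Keep vials uncrowded and score for another five days, stopping before the next generation emerges. A rising non-Curly fraction gives this away.
3. The hairpin has an off-target effect or its chromosome is unhealthy. Cross the line to w1118, where a similar shortage implicates the chromosome, and try a non-overlapping hairpin. Similar lethality there, or with somatic CRISPR, is only suggestive, since unrelated artifacts can each kill flies. Check a germline null before calling the gene essential. If nulls are healthy, repeat the knockdown in them, where persisting lethality indicates an artifact.

For metabolomics I'd choose the GAL80ts route, although building the stock takes a few generations. Scaling up would mean about 500 Curly siblings for sixty flies, twice that for one sex, and those survivors may have weak knockdown or metabolic changes from being sick. A tissue-specific driver is quicker if you know which tissue matters.

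Curly can be hard to score at 18°C, so check wings carefully and confirm knockdown by qPCR. Compare against the driver crossed to a control hairpin, matched for age, sex and temperature, because balancer siblings differ metabolically.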